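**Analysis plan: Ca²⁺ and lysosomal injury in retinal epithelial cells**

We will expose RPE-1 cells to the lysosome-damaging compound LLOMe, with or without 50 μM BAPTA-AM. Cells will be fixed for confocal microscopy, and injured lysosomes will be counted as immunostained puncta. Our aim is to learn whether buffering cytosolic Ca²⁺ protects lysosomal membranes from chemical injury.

**Rationale.** A galectin-8 count alone could suggest protection where there is none. In human macrophages carrying *Mycobacterium tuberculosis*, 50 μM BAPTA-AM stops galectin-8 from reaching damaged phagosomes, while galectin-3 still accumulates on them. This is not established for LLOMe or for epithelial cells, so we will adopt galectin-3 as our starting readout and check how galectin-8 behaves.

**Groups.** LLOMe-treated cells will receive 50 μM BAPTA-AM, 50 μM EGTA-AM or vehicle. EGTA-AM is a slower chelator that spares galectin-8 recruitment in the infected macrophages. Matching wells without LLOMe will define background. All groups will be fixed at the same time and co-stained for endogenous galectin-3 and galectin-8.

**Primary outcome.** Our conclusion about damage will rest on galectin-3-positive puncta per cell in every group, including vehicle. We will identify puncta in the galectin-3 channel alone, using a common threshold, so that galectin-8 status cannot determine which are counted.

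**Secondary outcome.** Galectin-8 puncta will be tabulated separately. We will not calculate a combined index, since any failure of galectin-8 recruitment would distort it.

**Marker check.** Within each LLOMe group we will calculate:

Co-labelled fraction = puncta carrying both galectins ÷ all galectin-3-positive puncta.

A collapse under BAPTA-AM relative to vehicle will mean that galectin-8 under-reports injury in these cells.

**Interpretation.** Galectin-3 can miss damaged compartments, and its accuracy as a gauge of severity is unproven. We will therefore not describe a higher count as greater leakage.

**Decision rules.** If galectin-8 disappears while galectin-3 persists, we will conclude that lysosomes are still being injured. If both fall, or galectin-3 puncta are too rare to score, we will assess leakage directly, beginning with release of preloaded dextran. In that event, we will claim protection only if the direct measurement shows reduced leakage.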